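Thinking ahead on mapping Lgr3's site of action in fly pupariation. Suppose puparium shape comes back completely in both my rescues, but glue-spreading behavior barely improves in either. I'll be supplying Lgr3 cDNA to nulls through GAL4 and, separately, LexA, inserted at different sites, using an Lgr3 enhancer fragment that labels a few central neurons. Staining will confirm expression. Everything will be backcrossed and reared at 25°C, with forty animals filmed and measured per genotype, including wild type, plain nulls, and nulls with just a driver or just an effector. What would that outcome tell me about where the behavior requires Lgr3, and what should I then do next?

A larva in either rescue carries the enhancer fragment from fertilization onward. The labelled neurons make a foreign transcriptional activator for days, along with Lgr3 at a level set by the transgenes. At pupariation the animal contracts its body, then expels and spreads its glue. Normal shape would show that the cDNA yields working receptor in time for the contraction. Poor spreading could then mean that this later step needs Lgr3 in cells the fragment misses, provided that nothing introduced for the rescue obstructs it.

Several obstructions are unlikely. Different insertion sites argue against a disrupted neighboring gene, backcrossing limits background effects, and staining excludes silent transgenes. Forty animals should reveal a substantial recovery, and the wild type shows whether the behavior survives handling and filming.

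However, both rescues share the fragment. Extra copies could compete for transcription factors, or either activator could impair the neurons in which it accumulates. Excess receptor could also disturb their timing. An animal affected in any of these ways might contract normally yet fail to spread glue, even with Lgr3 restored in exactly the right cells. Agreement between GAL4 and LexA would not exclude this risk.

The driver-only controls cannot expose it either. Those animals are nulls and already fail to spread glue, so a harmless driver and one that blocks the behavior would look alike. No listed genotype places a driver in an animal known to be otherwise capable of spreading.

The outcome would therefore show that expression in the labelled cells suffices for shape, while leaving the site for the behavior unresolved. The next step is to film each driver, alone and with its effector, in a background with normal Lgr3. If a driver alone suppresses spreading, repeat the rescue with a different, harmless driver for those neurons. If only the combination does, lower receptor expression. If spreading is normal throughout, missing cells or inadequate expression become the leading explanations, and rescue with broader Lgr3 drivers is justified.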